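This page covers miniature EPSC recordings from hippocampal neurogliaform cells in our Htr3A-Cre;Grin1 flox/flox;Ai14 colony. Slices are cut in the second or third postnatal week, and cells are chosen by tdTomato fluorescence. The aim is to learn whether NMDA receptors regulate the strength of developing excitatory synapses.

1. Measure each cell's evoked NMDA/AMPA ratio before adding TTX. Expect only a quarter of red cells to lack NMDA current and half to exceed 1, even in older pups.
2. Split cells at the lowest ratio in age- and lineage-matched controls, because pooling can halve the effect.
3. Keep red cells above that cutoff as controls, since they share the mutant slice.
4. Pilot every cross. These fractions are provisional and depend on the driver: Nkx2.1-Cre removes nearly all NMDA current with the same allele.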